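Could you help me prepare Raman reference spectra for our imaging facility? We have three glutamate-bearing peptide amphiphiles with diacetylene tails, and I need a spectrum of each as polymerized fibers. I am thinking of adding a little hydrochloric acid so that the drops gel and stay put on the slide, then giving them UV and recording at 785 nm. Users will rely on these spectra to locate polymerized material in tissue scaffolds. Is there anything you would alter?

Hold the drops in shallow wells, and start with them at pH 7. For one peptide of this type, UV produces strong polymerization at neutrality, noticeably less at pH 5 and very little at pH 9. A drop gelled with acid could therefore give you a reference from poorly reacted material.

Treat your three peptides separately, because even close relatives can differ and some scarcely react at pH 7. For each, make 5 mM solutions at pH 5, 7 and 9. Add a fourth at pH 7 with your imaging salts if you need them. Record absorbance spectra, expose everything to the same UV for 15 minutes, and record again. Subtract the initial area between 400 and 700 nm from the final area. Cloudiness distorts that comparison, so if it appears, repeat with the whole set diluted by one factor.

Keep an unirradiated portion for comparison with each Raman spectrum. Where salt-free pH 7 gives the largest gain, make your reference that way, and accept another condition only where its gain is clear and at least matches it.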